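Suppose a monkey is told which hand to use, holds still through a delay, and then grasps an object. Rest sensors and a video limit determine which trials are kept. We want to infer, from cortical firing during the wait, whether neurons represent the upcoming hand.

The standard argument attributes any left-right firing difference to planning, but it confuses small motion with equal motion.

For illustration, write firing as r = p(h) + b·m + noise, where h is the instruction, p its direct effect, m motion and b sensitivity to motion. Subtracting condition means gives Δr = Δp + b·Δm. Acceptance ensures only |m| < T, for threshold T, which does not force Δm to zero. Accepted trials can indeed betray the hand, though the evidence comes from one macaque. Whether b·Δm explains the accompanying transient tuning remains open.

We must therefore test motion directly. Store it continuously, referenced before the cue. For each animal, decode h across cue and delay using a cross-validated linear classifier, and compare with shuffled labels.

At shuffled performance, the planning interpretation stays reasonable. Above it, match trials for motion so that Δm approaches zero, with equally large random subsets controlling for lost power. Call Δr movement-linked if only matching abolishes it, and a candidate cue or selection signal if it persists.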